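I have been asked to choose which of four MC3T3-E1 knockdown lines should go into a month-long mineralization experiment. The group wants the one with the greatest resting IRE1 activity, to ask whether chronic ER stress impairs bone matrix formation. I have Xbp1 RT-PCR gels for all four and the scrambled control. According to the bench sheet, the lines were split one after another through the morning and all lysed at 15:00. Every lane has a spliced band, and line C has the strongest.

Before I commit a month to line C, I need to know that these lanes show resting cells, and the bench sheet says they do not. Splitting alone drives Xbp1 splicing in MC3T3-E1, cresting about six hours later and clearing by 24. Line C might just have been nearest the crest. Because the response follows spreading, a knockdown that changes flattening could also shift the ranking.

I cannot subtract the scrambled lane, since the lines need not share the same background. An EDTA split would not spare them either.

I will reseed all five together on identical plastic, record the time, and wait at least 24 hours before lysing them subconfluent. Extra wells will get 2 mM DTT for 6 hours after recovery as a positive control. I will score each lane as spliced/(spliced + unspliced). I don't know whether knockdowns recover on schedule, so I will compare each with its own subconfluent culture left untouched for about 48 hours, and wait longer if it reads higher. Only then will I choose a line.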